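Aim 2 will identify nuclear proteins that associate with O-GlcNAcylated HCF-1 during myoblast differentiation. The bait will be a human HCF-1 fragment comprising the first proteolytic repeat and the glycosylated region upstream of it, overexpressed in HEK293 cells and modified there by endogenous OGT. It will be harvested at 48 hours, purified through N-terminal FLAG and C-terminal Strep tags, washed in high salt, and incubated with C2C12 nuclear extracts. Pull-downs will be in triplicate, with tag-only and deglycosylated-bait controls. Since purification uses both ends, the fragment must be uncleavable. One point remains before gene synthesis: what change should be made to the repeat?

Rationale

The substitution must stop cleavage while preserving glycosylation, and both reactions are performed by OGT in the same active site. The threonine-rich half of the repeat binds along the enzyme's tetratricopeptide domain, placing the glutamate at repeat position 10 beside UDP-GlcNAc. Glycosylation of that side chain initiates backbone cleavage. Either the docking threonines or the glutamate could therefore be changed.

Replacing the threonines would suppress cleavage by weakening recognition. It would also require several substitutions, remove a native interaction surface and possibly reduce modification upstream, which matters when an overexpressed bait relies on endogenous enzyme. But would changing the glutamate be any safer for glycosylation? It leaves an abundant docking site that OGT can occupy and never cut, which might divert that same limited enzyme.

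Mechanism alone cannot rank these risks, so the choice rests on experimental findings with HCF-1 fragments. On modest evidence, even conservative glutamate replacements tend to reduce upstream glycosylation, probably by trapping OGT. Docking mutants and repeat deletions keep it near normal, since the upstream region attracts the enzyme independently.

The fragment will accordingly keep its glutamate and have threonines 17, 19, 21 and 22 changed to alanine. The first preparation will be checked for loss of cleavage and for upstream glycosylation matching wild type.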